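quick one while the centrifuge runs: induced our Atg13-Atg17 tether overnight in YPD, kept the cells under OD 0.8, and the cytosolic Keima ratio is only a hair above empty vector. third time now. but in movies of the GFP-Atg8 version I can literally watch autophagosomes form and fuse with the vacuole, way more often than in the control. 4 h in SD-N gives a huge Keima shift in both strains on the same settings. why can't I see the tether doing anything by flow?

Most likely the tether works, but growth dilutes the signal. Cells dividing every 90 minutes keep halving their vacuolar Keima while making fresh cytosolic Keima, so overnight induction just reaches a low plateau. In SD-N, division stops and signal accumulates. Your autophagosomes may also be smaller in YPD, where Atg8 is low, so each carries less cytosol.

Next time, arrest half of each induced culture with 200 mM hydroxyurea for 4 to 8 h, which should let signal build without inhibiting TORC1. This is borrowed from Pho8Δ60 assays and less certain for Keima, so check that empty vector stays flat. Run tether and empty vector in both wild type and atg2Δ, comparing median per-cell ratios. Even a small, reproducible shift that disappears in atg2Δ is real. Slower growth should also widen the gap if dilution dominates: try synthetic glucose, or glycerol with its own controls, since it can itself induce autophagy. Avoid cycloheximide, which suppresses autophagy.

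If flow stays marginal, use GFP-Atg8 cleavage blots and count fusions per cell per hour in your movies.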